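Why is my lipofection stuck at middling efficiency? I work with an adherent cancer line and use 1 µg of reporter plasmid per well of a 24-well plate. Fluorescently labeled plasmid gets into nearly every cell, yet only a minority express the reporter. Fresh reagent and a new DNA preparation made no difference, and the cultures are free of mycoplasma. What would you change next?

I would lower the DNA a long way. With uptake that good, pushing in more is unlikely to help. In lines with strong innate DNA sensing, such as PC-3, a tenfold cut can substantially increase the expressing fraction, probably by easing antiviral defenses.

Run 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, all with the same lipid volume. For 50,000 PC-3 cells, that would be 2.75 µL of Lipofectamine LTX. Skip carrier DNA, as it could provoke the same sensors. Score percent positive, brightness and live cell number after one and two days, then keep the smallest dose that matches your best result.

To see whether your line reacts to DNA, assay IFNL1 RNA or secreted interferon lambda across the series, alongside lipid alone. Merely having the sensors is not enough: T cells barely respond to lipofection and may be limited by uptake instead.

This advice rests on narrow evidence, and improved complexes at the higher lipid ratio could also explain the benefit. Your own dose curve will tell you whether it works.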